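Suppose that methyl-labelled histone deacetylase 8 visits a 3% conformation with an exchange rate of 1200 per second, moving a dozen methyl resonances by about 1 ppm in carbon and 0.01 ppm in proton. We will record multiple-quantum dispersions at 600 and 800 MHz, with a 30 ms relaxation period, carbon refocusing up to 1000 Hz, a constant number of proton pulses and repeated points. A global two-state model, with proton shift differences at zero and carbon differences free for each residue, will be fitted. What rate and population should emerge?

Your multiple-quantum coherence senses both nuclei, so the first thing to size up is the decision to fix the proton differences at zero. A 1 ppm carbon difference is about 950 radians per second at 600 MHz and 1260 at 800 MHz, whereas 0.01 ppm in proton is only about 38 and 50. The zero- and double-quantum frequency differences therefore lie just 4% either side of the carbon value, and proton refocusing interchanges them, largely cancelling the first-order effect. The proton contribution left when carbon is fully refocused is roughly 0.03 to 0.06 per second, compared with carbon exchange contributions of about 13 and 18 per second. Proton differences would need to be several times larger, approaching 0.1 ppm, to distort the curves seriously. Keeping the number of proton pulses constant also avoids making their imperfections vary with the carbon pulsing rate.

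The other concern is whether population can be separated from shift difference, since fast exchange gives you only the product of the populations and the squared shift difference. Here the exchange rate is comparable to the carbon frequency difference, so you are in intermediate exchange. The curve shapes and their less than quadratic field dependence separate those parameters, helped by a dozen resonances sharing one rate and population. Your sampling covers the process well: the 30 ms period allows low refocusing frequencies of a few tens of hertz, while 1000 Hz suppresses nearly all the carbon exchange broadening. Exchange alone reduces intensities by roughly 30 to 40% at the slow end, which is readily measurable.

You should recover an exchange rate close to 1200 per second and a minor population close to 3%, with carbon differences near 1 ppm in magnitude. Any bias from setting the proton differences to zero should be smaller than your ordinary fitting uncertainty.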